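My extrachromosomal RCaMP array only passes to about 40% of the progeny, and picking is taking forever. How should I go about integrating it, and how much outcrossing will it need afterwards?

I'd use UV, and outcross four to six times.

1. Irradiate about 100 transgenic L4s on an unseeded plate, lid off, at 254 nm and roughly 300 J/m² (30 mJ/cm²).
2. Recover them on food, then single 200 to 300 fluorescent F1s.
3. Keep plates with about 75% or more fluorescent progeny, which should stand out against your 40%.
4. Single six to eight F2s from each, and look for 100% transmission over two more generations.
5. Outcross to N2, following the fluorescence, then rehomozygose and freeze.

Keep two or three independent lines and compare movement and RCaMP responses, since insertion sites matter. Allow about two months in total. If UV fails, try gamma or X-rays at 35 to 40 Gy. Single-copy insertion is cleaner, but often much dimmer.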